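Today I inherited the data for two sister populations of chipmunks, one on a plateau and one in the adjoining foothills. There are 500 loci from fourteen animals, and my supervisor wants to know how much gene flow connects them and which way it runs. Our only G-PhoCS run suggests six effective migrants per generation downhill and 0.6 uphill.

I won't write "mostly downhill" yet. With either estimate above roughly one, rerunning can alter both numbers and even reverse them, probably because such well-mixed populations preserve little trace of direction. I'll compare at least three separately seeded chains, keeping disagreements visible. I'll also repeatedly fit simulated data resembling ours, with known one-way and symmetric migration, to see whether direction is recovered or invented. Unless both checks support more, my supervisor gets this answer: gene flow appears high (Nm > 1), and we cannot resolve its precise size or direction.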